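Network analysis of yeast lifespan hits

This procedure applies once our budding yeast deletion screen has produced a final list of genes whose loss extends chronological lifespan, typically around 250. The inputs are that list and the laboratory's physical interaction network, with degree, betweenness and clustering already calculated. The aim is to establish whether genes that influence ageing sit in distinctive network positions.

1. Download GO biological process annotations with their ancestor terms. Hits gather in processes such as translation, whose members have characteristic connections whether or not they affect ageing. Uniform or degree-matched controls would credit those connections to lifespan, even in a systematically screened network.

2. Delete electronic annotations and those based on physical interactions. The latter derive from the very thing being measured.

3. Select terms with at least n genes whose children all have fewer than n. Tune n to yield several dozen terms, because the human setting of 500 may not suit yeast.

4. Retain only annotated network genes. Form the control pool by removing hits and related longevity genes, which would blur the contrast.

5. Draw as many pool genes as there are retained hits. Calculate Σₜ(Hₜ − Cₜ)², where Hₜ and Cₜ are the hit and control counts for term t.

6. Trial the replacement of a random control with a random unused pool gene, keeping it only when the score drops. End at zero or 100,000 trials, and verify that the score has levelled off. This step matters most: genes belong to several terms, so separate quotas overshoot, whereas swapping balances all terms together.

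7. Generate 1,000 sets from fresh starts, plus unmatched sets, so that the contribution of function is visible.

8. Confirm much lower scores after swapping, a mean number of terms per gene like that of the hits, and limited overlap between sets. Almost identical sets give untrustworthy p-values. Rerun with narrower terms, since broad ones can hide differences.

9. Graph hit quantiles against both controls between the lower and upper quartiles. Take each quartile's p as the proportion of sets equally or more extreme.

10. Publish both results, because the gap may shrink or persist. Experience comes mainly from broad human disease sets, so the effect in yeast must be measured. Persistence does not establish causation, and study bias and unannotated genes remain limitations.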